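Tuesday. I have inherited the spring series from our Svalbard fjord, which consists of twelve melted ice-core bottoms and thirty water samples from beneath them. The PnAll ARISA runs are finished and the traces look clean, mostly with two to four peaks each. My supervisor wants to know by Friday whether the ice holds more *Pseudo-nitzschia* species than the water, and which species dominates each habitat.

My first impulse is to count peaks, but what made them? These primers match *Fragilariopsis oceanica* perfectly, and I should expect its 190 bp product in ice. A core with one real species would appear to have two. That alone could manufacture Friday's answer.

So I need identities first. I'll measure our sizing offset with sequenced products and keep single-base bins. I can then accept 142 as *P. pungens*, 147 as *P. obtusa*, 150/151 as one species, *P. seriata* (although 150 could be *P. australis*), 168 as *P. delicatissima*, 178 as *P. arctica* and 180 as *P. granii*.

Only those go into richness, and their summed signal is what I divide each by. If a core has none, I'll enter zero species and leave its proportions undefined. Dominance here will mean ITS1 copies, since I haven't counted cells.

Leftover sizes could be other polar genera, so they only raise my upper richness estimate. They and *F. oceanica* each get a column showing their share of all signal. Finally, I'll try the leftovers in the denominator and send any that alter the habitat comparison for sequencing, along with the common peaks.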